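An enzymologist whose lyase cuts a highly methylated pectin fastest would naturally assume that it prefers methylation. But commercial pectins also differ in length, and shorter ones are often cut faster. A fragmented product can take first place, probably because of its size.

Likewise, a physiologist timing brain waves on a coarse electrode grid may rank the wrong condition fastest. Intricate waves read as faster than they are, probably because opposing local delays cancel when averaged. Both scores respond to something besides the property they stand for.

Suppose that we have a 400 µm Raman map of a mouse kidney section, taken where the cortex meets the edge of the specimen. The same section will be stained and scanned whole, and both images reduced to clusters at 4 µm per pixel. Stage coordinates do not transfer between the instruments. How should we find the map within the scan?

Any search will rank windows that differ in their share of bare slide as well as in their resemblance to the map. If that share feeds the score, a wrong candidate can win on it.

The usual score, mutual information (MI), corresponds to cleavage rate or wave speed, and background to short chains or intricate waves. MI ignores what labels mean, so a tissue cluster lying on glass counts as agreement. Infrared maps get pulled toward partly empty windows even when background has its own class. Suspect the same with Raman, where spectra would then be assigned to the wrong tubules.

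Pectins can be matched for size, but a search must compare unlike windows, so change the score. Label background in both images, cluster the foreground, and maximize restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here m is the fraction of pixels that are background in exactly one image, and b the fraction in both. The last term is zero when b = 0. This softly penalizes tissue–background pairs and leaves tissue pairings free. Start at α = 0.25. Since Raman is an extension of the method, confirm that m is small, that tubules line up, and that the position holds from α = 0.2 to 0.4.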